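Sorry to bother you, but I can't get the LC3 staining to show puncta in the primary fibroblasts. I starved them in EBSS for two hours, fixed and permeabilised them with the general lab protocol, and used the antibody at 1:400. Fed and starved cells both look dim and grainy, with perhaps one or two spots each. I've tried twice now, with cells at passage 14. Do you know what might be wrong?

My best bet is the permeabilisation. General protocols usually use Triton X-100, which can strip LC3 from autophagosome membranes and leave just this sort of dim, grainy staining. These are the causes I'd consider, in order:

1. The detergent is too harsh. Fix in 100% methanol at -20 °C for ten minutes, wash in PBS and block in 3% BSA, keeping Triton out of every buffer. If you need formaldehyde for a co-stain or GFP, fix in 4% for 15 minutes and permeabilise with 50 µg/ml digitonin for five.

2. Autophagosomes are being cleared as fast as they form, so starvation alone may show few spots. Add 100 nM bafilomycin A1 for the two hours in EBSS, or use 50 µM chloroquine. Rinse twice before starving, since leftover medium blunts the response.

3. The antibody is too dilute or unsuitable. Check that it is validated for immunofluorescence of endogenous LC3B, then try 1:100 and 1:200 overnight at 4 °C.

4. The cells are ageing. Passage 14 is often fine, but if they are large, flat and slow growing, thaw an earlier vial. Older fibroblasts also accumulate autofluorescent granules, which a coverslip without primary antibody will reveal.

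To tell these apart in one run, prepare fed, starved, and starved plus bafilomycin coverslips at about 70% confluence, and process each condition with both your current protocol and methanol. Give the fed cells fresh medium a couple of hours beforehand, and image at 60x or 63x with identical settings.

The bafilomycin cells should have dozens of clear puncta. If these appear only with methanol, the protocol was the problem. If they appear with both, your staining works and turnover was simply fast.

If neither shows puncta, blot lysates with and without bafilomycin on a 15% gel, using PVDF. A stronger LC3-II band at about 14 to 16 kDa means the cells are responding, and I would then try a different antibody for staining.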